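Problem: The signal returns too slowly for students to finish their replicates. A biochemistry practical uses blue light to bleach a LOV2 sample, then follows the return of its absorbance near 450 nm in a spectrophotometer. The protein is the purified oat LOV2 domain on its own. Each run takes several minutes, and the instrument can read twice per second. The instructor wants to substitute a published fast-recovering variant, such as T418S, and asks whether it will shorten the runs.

Use the published variant, and take its reported recovery rate as your starting estimate.

Extra caution is needed when LOV2 cages a partner such as a recombinase. There, mutations that alter recovery often raise dark activity, and the partner's deactivation may change far less than the isolated domain's recovery does. Results differ between labs, so anyone building such a fusion should check it against its parent in darkness and light.

This practical uses the domain by itself. There is no caged enzyme to leak, and the students measure flavin recovery, which is the very property the published rate describes. An activity screen and a recombination model are therefore unnecessary. Proceed with an ordinary recovery measurement.

1. Purify the variant as you do the current protein. Record a dark-adapted spectrum and confirm the usual flavin peak near 450 nm.

2. Match the published buffer and temperature as closely as is practical. Remove any imidazole left from purification, because it accelerates recovery.

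3. Blank the instrument with buffer and record the sample's dark absorbance. Illuminate it until the absorbance stops falling.

4. Switch off the blue light and begin recording immediately. Keep the measuring beam weak so that it does not reactivate the sample, and continue for at least five time constants.

5. Fit A(t) = Adark − ΔA·exp(−kt), where Adark is the final absorbance and ΔA is the bleach remaining when recording begins. The time constant is 1/k, and the half-life is ln(2)/k.

6. Repeat three times, confirming that the absorbance returns to its starting value and that the residuals show no trend.

If the rate differs markedly from the published value, check temperature, buffer and stray light. If much of the recovery is over before students can start recording, illuminate the cuvette inside the instrument or choose a variant with a more moderate rate.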